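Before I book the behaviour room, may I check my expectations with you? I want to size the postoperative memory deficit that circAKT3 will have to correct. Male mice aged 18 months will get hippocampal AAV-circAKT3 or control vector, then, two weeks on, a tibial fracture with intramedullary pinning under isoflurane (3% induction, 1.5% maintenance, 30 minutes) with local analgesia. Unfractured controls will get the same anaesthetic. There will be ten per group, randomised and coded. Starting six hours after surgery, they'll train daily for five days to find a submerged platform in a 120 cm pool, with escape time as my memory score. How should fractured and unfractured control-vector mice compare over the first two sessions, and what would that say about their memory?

Escape time is roughly the distance swum divided by speed, plus any time spent floating or struggling onto the platform. Memory mainly shortens the distance, but the mouse still has to turn a remembered location into hindlimb strokes and a climb. Yours will be doing that at 18 months old, about six and thirty hours after a fracture, with the local analgesia fading or gone. The pin stabilises the bone but leaves pain and swelling.

It takes little impairment to matter. As a rough illustration, the same 600 cm route takes 33 seconds at 18 cm/s and 46 seconds at 13 cm/s. That slowing is plausible this early and would look like a substantial memory deficit. Slower mice also get colder and time out more often, which changes their opportunity to learn. Meanwhile, the first session mostly measures searching and adjusting to the task, since there is little to remember yet.

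The hippocampal injection and residual isoflurane worry me much less. Both groups receive them, the injection has had two weeks to heal, and isoflurane clears quickly.

I expect the fractured mice to take longer over both sessions, largely because they swim worse, although the trial cutoff may compress the gap. A real memory deficit could coexist, but these times cannot size it or give circAKT3 a target to correct. I would change the schedule before booking, especially as it also immerses a fresh wound. For early memory, consider fear conditioning before surgery and testing context recall around day three, with freezing in a different context to check for pain-related immobility. If you keep the pool, wait until wounds have closed and swim speed and visible-platform performance match, then score path efficiency and probe-trial search location.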